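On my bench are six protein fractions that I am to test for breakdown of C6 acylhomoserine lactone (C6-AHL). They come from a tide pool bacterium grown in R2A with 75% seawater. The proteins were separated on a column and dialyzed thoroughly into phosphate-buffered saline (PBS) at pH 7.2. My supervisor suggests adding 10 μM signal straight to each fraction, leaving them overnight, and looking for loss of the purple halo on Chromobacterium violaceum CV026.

Seawater R2A causes trouble when the signal is incubated in it, because the medium alone can abolish the halo and make everything seem active. Here it was only used to grow the source organism. After chromatography and dialysis, these proteins are in PBS, so there is no medium left to remove. Direct addition is right.

I will bring 0.5 mL of each fraction to 10 μM C6-AHL and incubate overnight at 30°C, along with the usual tubes of dialysis buffer with and without signal. Having checked that the pH is still below 7.5, I will put equal volumes into 6 mm wells in LB agar carrying a CV026 soft agar overlay. The plates then need 24 hours at 30°C.

Provided the incubated buffer with signal gives a good purple ring, a weakened or missing ring marks a candidate fraction. I will retest those after heating at 100°C for 15 minutes, when continued loss would suggest binding or heat-stable activity, and send extracts for mass spectrometry to confirm that the AHL is depleted.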